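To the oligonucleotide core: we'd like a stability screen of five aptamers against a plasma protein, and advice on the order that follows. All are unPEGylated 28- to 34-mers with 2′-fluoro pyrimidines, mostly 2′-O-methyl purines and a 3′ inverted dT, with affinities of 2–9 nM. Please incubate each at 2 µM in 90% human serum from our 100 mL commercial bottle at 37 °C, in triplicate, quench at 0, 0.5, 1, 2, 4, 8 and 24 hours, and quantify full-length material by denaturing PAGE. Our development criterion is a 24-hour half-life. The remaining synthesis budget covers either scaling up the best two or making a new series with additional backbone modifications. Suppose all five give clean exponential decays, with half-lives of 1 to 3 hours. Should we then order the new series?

A half-life of 1 to 3 hours would be surprisingly short for this chemistry. The 2′-fluoro pyrimidines block RNase A-type cleavage, most purines are protected, and the inverted dT impedes the main serum 3′ exonuclease activity. The remaining purines or the 5′ end could be weak points, but five different molecules failing so similarly should make us examine what their assays share.

The gel tells us only how much material reaches the full-length position. Binding to the target or other serum proteins could remove that band through retention in the well or loss during cleanup. However, binding should usually settle quickly and leave a plateau, so clean exponentials over hours favor real cleavage. An incomplete quench could exaggerate cleavage but would still need an enzyme able to attack these molecules, and spontaneous hydrolysis is far too slow.

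So whose enzyme are we measuring? Every tube draws on one commercial bottle, whose processing and storage history we haven't been given. Nucleases released during collection or introduced by microbial contamination could produce exactly these curves, and some microbial enzymes tolerate 2′ modifications. Triplicates would faithfully repeat the problem. We don't know that the bottle is atypical, but the screen cannot distinguish that from a weakness shared by all five aptamers, and the two explanations call for opposite uses of our remaining budget. Independent serum would separate them in a few days.

We should therefore hold the order and repeat the time course in freshly prepared serum from a few donors, beside the original bottle, including a similarly modified oligonucleotide of known serum stability in both. I'm confident that the first screen alone cannot justify the new series, though unsure whether the bottle is at fault. We order it only if the aptamers also miss 24 hours in fresh serum while the control holds up.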